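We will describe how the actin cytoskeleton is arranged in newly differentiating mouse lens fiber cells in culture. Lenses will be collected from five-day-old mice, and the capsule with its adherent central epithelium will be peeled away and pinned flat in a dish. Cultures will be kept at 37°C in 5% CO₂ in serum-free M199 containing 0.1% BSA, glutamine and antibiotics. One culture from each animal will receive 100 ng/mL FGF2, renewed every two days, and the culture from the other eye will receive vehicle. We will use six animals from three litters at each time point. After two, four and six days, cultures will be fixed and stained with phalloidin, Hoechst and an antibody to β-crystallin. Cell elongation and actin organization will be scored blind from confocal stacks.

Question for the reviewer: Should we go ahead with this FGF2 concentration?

Lens epithelial cells respond to FGF in a graded way, with low concentrations favoring proliferation and much higher ones driving fiber differentiation. This mirrors the eye, where cells begin to elongate as they move from the aqueous environment toward the stronger FGF stimulus of the vitreous. Since the aim is to describe newly differentiating fibers, the dose needs to sit comfortably in the upper range, and 100 ng/mL does.

I considered whether the cells would really experience such a dose. FGF2 loses activity at 37°C, sticks to plastic and binds heparan sulfate in the capsule. However, the BSA should limit losses to surfaces, the factor is renewed every two days, and the starting concentration leaves a useful margin. Binding to the capsule is also part of how lens cells normally encounter FGF. None of this gives me a reason to raise it.

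The opposite concern is that a strong stimulus might rearrange actin independently of differentiation, or carry the cells past the early stages before they are examined. The design answers both reasonably well. Staining for β-crystallin alongside phalloidin allows actin patterns to be assigned to cells that are both elongating and making a fiber protein. Sampling at two, four and six days should span the onset and progress of that response. A lower dose would risk a patchier mixture of dividing and differentiating cells, making the description harder.

The starting tissue is also suitable. Central epithelium from five-day-old mice should respond well, and it excludes the equatorial cells that have already begun to differentiate. Serum-free medium avoids a competing mixture of growth factors, while the vehicle-treated culture from the other eye shows what dissection and pinning do by themselves. Blind scoring across three litters is adequate for a descriptive study. A dose series would matter if the authors were claiming a threshold or a match to concentrations in the eye, but they claim neither.

I am confident that 100 ng/mL FGF2 is appropriate, and the authors should go ahead as planned.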